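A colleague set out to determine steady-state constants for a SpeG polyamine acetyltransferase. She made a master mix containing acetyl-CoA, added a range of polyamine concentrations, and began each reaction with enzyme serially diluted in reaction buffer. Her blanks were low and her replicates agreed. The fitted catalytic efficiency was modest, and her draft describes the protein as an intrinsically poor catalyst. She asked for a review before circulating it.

The conclusion is premature, because the enzyme saw no polyamine until the clock started. SpeG has a second, regulatory site for its substrate at the subunit interfaces, and filling it beforehand may put the protein in a much more active state. Omitting this can lower turnover and raise the half-saturating concentration by tens of times each, or roughly a thousandfold in their ratio. It can also bend a spermine hyperbola into a sigmoid. Replicates handled alike will not reveal any of this.

She should redo the series with polyamine in every enzyme tube, at 4 mM in a 100 µg/mL stock and 0.4 mM in a 40× working stock. A twentyfold dilution into twice each test concentration follows, then a pre-incubation long enough for rates to plateau. An equal volume of 2 mM acetyl-CoA starts the reaction. She must count 10 µM carryover and will probably need less enzyme to stay near 10% consumption.

The benefit is not established for every SpeG, so her draft should show both treatments with all other conditions held equal.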